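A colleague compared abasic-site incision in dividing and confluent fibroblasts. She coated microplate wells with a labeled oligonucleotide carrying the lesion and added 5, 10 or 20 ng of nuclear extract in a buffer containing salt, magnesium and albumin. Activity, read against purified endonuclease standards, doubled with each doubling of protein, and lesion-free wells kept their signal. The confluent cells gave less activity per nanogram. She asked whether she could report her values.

She can, and her calculation needs no correction. The concern with crude extract on a small amount of immobilized DNA is that DNA-binding proteins may cover the substrate and make an active sample look weak. That becomes a problem above roughly 0.5 µg of extract per well, at the loads used for uracil excision. Activity per microgram then falls as protein rises, and the remedy is nonspecific competitor DNA.

Her highest load was 20 ng, about twenty-five times below that level. The threshold is only a guide, but this is a wide margin, and her dilution series shows the proportionality that masking would disturb. The intact lesion-free substrate also argues against general nuclease activity. There is no reason to repeat the plate with competitor.

She should keep the readings that lie clear of the standard curve's plateau, divide each calculated activity by the protein added, and average the values for each extract. She can then compare the growth conditions in the ordinary way, treating independently prepared extracts as the replicates.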